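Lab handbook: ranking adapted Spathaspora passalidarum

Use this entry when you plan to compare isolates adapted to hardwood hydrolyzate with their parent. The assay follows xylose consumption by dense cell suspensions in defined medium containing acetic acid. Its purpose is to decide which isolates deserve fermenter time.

Most people would first grow every inoculum on xylose to avoid an induction lag. In dense, defined-medium cultures of adapted Scheffersomyces stipitis with acetic acid, that can overlook about half of the improved strains, because some beat their parent only after growth on glucose. The pattern is unproven in Spathaspora, so this starting procedure includes a check.

1. Grow each isolate and the parent separately on 150 g/L glucose and 150 g/L xylose (pH 6, 25°C, 96 h), since each sugar may reveal different winners.
2. Record residual sugar and ethanol at harvest, to spot differences in cell condition.
3. Pitch at an A620 of 50 into 75 g/L xylose, pH 6.0, with 5, 10 or 15 g/L acetic acid, to cover a range of stress.
4. Average specific uptake over the acid levels and rank against the parent within each preculture. Comparing the two lists shows whether the sugar matters for this yeast.
5. Advance the leaders of both lists. Defined medium is only a stand-in, so choose among them in hardwood hydrolyzate, using volumetric and specific rates.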